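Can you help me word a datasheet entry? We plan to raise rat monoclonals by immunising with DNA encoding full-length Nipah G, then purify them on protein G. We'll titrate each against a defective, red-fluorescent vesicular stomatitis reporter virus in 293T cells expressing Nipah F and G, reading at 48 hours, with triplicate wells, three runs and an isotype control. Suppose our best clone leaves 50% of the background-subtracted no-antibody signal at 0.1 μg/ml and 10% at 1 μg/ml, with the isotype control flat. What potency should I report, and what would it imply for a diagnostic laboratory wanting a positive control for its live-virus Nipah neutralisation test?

Your red signal measures reporter expression accumulated over 48 hours. Because the cells supply Nipah F and G, the defective virus can acquire those proteins and spread through further rounds, and cell fusion can also spread the fluorescence. The antibody is therefore being tested against repeated entry and cell-to-cell spread together. If the inoculum carries VSV G, its first entry will escape your antibody and leave a floor of signal, though reaching 10% shows that any such floor is small.

Could something other than Nipah-specific inhibition lower the signal? An inactive antibody should behave like your flat isotype control, and protein G purification removes most serum or culture components that could interfere. Toxicity peculiar to this clone is unlikely at 0.1–1 μg/ml. Your two points also fit an ordinary inhibition curve, so the functional activity is credible.

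The real limitation is transferring the number. Modest inhibition in each round compounds over several rounds, making an antibody look more potent, while abundant G on the cells can absorb antibody and make it look weaker. A live-virus test usually preincubates antibody with a fixed inoculum and scores plaques or complete protection from cytopathic effect in different cells. Those differences could readily shift the endpoint severalfold or more, and complete protection generally needs considerably more than an IC50. Still, blocking the function of native G makes live-virus neutralisation likely.

I would write: "Inhibits Nipah F/G-mediated spread of a defective VSV reporter in 293T cells expressing F and G, with IC50 approximately 0.1 μg/ml (0.7 nM) and IC90 approximately 1 μg/ml at 48 hours. Isotype control inactive. Not yet tested against live Nipah virus." Add the strain from which G was derived. The diagnostic laboratory can treat it as a promising positive control, but must establish its own working concentration by titrating it beside a reference serum, over perhaps 0.01–100 μg/ml.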